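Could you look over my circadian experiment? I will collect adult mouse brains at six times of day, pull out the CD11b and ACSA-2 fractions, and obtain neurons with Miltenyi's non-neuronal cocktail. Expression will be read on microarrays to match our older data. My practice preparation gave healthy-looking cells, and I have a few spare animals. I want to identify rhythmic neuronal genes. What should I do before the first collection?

Spend those spare animals on finding out which cells you collect. Some laboratories get at least 90% neurons, while others find substantial endothelium or oligodendrocytes. An array sums their RNA, so a vascular rhythm could pass for a neuronal one.

Assay Cldn5 and Pecam1 for endothelium, Olig2 for oligodendrocytes, and Map2 for neurons by RT-qPCR. Check Kcnj8, Aif1 and Gfap too.

Should endothelial signal be substantial, divide a pooled suspension in two. After the cocktail, give both portions 20 µL of anti-biotin MicroBeads, and give one 10 µL of CD31 MicroBeads as well. Incubate for 12 minutes at 2–8°C and separate. Compare Ct(Cldn5) − Ct(Map2): every cycle gained means roughly half the relative endothelial signal. The benefit is poorly documented, so let this comparison decide. For lingering Olig2, try removing O4-positive cells ahead of the cocktail.

Finally, count cells and quantify RNA, because a brain may give only a few tens of thousands. If that cannot supply your arrays, choose one low-input workflow for all six time points.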